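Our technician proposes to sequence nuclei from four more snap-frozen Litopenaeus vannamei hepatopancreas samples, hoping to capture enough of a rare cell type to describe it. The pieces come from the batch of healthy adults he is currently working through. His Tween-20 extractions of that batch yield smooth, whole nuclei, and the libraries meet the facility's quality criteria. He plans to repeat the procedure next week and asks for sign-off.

The plan is sound. Tween-20 extraction of this frozen tissue has been associated at the bench with unusably degraded nuclei, which is why a newcomer should start with cold, detergent-free mincing. Here, however, the same batch already gives him whole nuclei and, more tellingly, libraries that pass quality control. The damage is not occurring in his hands, and switching would only make the new samples less comparable with the others. He should keep the Tween-20, make his usual checks, and process the four samples as proposed.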